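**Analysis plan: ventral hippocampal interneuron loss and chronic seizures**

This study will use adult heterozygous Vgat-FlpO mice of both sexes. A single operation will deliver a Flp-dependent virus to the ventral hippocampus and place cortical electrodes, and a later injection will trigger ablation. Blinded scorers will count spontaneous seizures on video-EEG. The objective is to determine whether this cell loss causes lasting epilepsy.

**Rationale.** Without any ablation, about half of operated carriers from an affected colony seize during a week of monitoring. Post-treatment counts alone therefore cannot separate induced from pre-existing epilepsy.

**Groups and timing.** Identically operated carrier littermates will be randomized to trigger or vehicle. Continuous recording will begin after two recovery weeks and cover one baseline week, treatment and four follow-up weeks. We chose this design to reveal prior seizures, in the absence of any evaluation against alternatives.

**Baseline review.** We will report how many carriers seize before treatment, without inferring a cause. Controls will be recorded to the end regardless, because infrequent or deep events can go undetected.

**Primary analysis.** For each animal and follow-up week, we will calculate seizures per day minus baseline seizures per day, and compare these changes between groups. An increase confined to the early weeks will not count as lasting epilepsy.

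**Decision rule.** We will infer new epilepsy if no baseline contains a seizure and persistent seizures arise exclusively after ablation. If animals seized at baseline, we will report a sustained excess increase in the ablated group as worsening of existing epilepsy.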